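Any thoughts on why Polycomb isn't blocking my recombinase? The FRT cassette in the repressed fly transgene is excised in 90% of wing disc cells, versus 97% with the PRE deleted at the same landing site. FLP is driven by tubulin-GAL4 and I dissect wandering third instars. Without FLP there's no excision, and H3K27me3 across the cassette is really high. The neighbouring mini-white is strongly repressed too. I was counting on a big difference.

Polycomb may well be slowing FLP, but your assay has probably run to completion. Tubulin-GAL4 supplies plenty of FLP for about five days, and excision is permanent and inherited, so even rare moments of access add up. A cassette that reacts ten times more slowly could still reach 90%. With both values near the ceiling, I wouldn't estimate protection from them.

I'd switch to a short pulse from hs-FLP. Raise larvae at 18°C to limit leak, then heat shock early third instars at 37°C for 5, 10, 20 or 40 minutes and dissect about 24 hours later. Find the dose that gives 20 to 40% excision without the PRE, and compare the genotypes there, with unshocked siblings for background. Score around ten discs each and compare -ln(fraction unexcised). If you'd rather keep your driver or avoid heat shock, add tub-GAL80ts and shift from 18°C to 29°C for roughly 4 to 24 hours, though the timing is less sharp.

The second possibility is that excision happens in the early embryo, before Polycomb repression is fully established, especially if GAL4 or FLP is supplied maternally. The larval pulse solves that too. For a quick check with your existing cross, measure excision by qPCR in embryos and first instars. High levels in young embryos point to timing, whereas a gradual climb points to cumulative exposure.

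It's also worth confirming that the cassette is repressed in the wing disc itself, if your ChIP came from whole animals, since mini-white reports on the eye. If you score excision by fluorescence, check it by qPCR as well, because the PRE could silence the reporter after excision and exaggerate protection.

If the rates still match with a limiting pulse, Polycomb probably doesn't hinder FLP much at this site, which is quite compatible with strong transcriptional repression. ATAC-seq on discs without FLP would test accessibility independently. If you do see a gap, check that it narrows with E(z) or Pc knockdown.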